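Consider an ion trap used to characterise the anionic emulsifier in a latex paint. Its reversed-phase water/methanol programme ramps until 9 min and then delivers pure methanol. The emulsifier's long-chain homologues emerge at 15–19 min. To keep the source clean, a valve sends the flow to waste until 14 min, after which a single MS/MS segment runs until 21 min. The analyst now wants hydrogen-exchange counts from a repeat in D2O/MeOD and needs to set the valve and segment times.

A spectrum exists only if the compound elutes while the valve feeds the source and its precursor is being selected. Both intervals must therefore contain every plausible elution time.

Let G be the ramp's end and T the normal retention time. These homologues have polar heads, long apolar tails and T well beyond G. In deuterated eluents, such compounds can elute up to about 10 min earlier, gathering as sharper peaks between G and about G + 3 min. Others remain near T. Allowing a margin gives an interval from G − 2 min to beyond T.

With G = 9, switch the valve and start the segment at 7 min, continue to 21 min, and pair peaks across that span, checking 9–12 min first. The existing settings could send the entire series to waste.

Include full scans, and select negative precursors at the normal mass plus (n−1) × 1.00628 for n exchangeable hydrogens. Confirm them by fragments and consistent homologue movement.

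These bounds are empirical and rest on one column type, so test a late surfactant standard in both eluents before shortening the interval.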